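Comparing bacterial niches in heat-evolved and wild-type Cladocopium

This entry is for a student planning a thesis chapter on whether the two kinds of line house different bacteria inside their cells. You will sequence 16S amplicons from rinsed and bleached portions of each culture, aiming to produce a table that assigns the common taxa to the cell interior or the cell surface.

1. Retain abundant taxa that bleach depletes. One chlamydial symbiont of Cladocopium falls to a few percent or less, and even if that reflects a mostly external population, some live inside.
2. Probe rinsed, unbleached cells from each line by taxon-specific fluorescence in situ hybridization, with an antisense control to expose nonspecific binding.
3. Count signals in orthogonal confocal views of a few dozen positive cells, because these separate wall from interior. Clear interior signal means at least partly intracellular.
4. Enter depleted taxa you have not imaged as "closely associated, location unresolved," and base niche comparisons on those you have located.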